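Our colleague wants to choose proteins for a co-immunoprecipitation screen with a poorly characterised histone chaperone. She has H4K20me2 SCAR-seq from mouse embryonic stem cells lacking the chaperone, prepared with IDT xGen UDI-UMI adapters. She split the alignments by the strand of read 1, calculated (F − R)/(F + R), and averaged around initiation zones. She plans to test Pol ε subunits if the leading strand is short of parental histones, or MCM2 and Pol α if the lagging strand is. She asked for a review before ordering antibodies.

Hold the order, because this calculation could send the screen to the wrong side of the fork. It assumes that read 1 matches the nascent strand. Libraries made with xGen UDI-UMI adapters are reported to give its complement, so a shortage on the lagging strand would appear on the leading strand.

Check that no earlier script exchanges the strands. If none does, recalculate partition as (R − F)/(R + F), keeping F and R as the forward and reverse read 1 signals. Scores that are negative left of initiation zones and positive to their right then mean that parental histones favour the leading strand, which points towards MCM2 and Pol α. The opposite pattern points towards Pol ε.

The reported inversion comes from a methods note citing the manufacturer, with no direct adapter comparison, so confirm it before choosing targets. Put MCM2-2A cells through the same library preparation and scripts. Their H4K20me2 should strongly favour the leading strand. If it appears to favour the lagging strand, the sign is backwards, and so is the shortlist.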